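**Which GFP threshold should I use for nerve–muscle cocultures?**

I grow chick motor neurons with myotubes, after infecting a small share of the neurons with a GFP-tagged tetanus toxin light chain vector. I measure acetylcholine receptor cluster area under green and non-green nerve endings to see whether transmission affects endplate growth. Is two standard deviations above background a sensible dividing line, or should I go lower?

**Best answer:** Neither threshold guarantees working controls. The light chain is a protease, and endings with no visible GFP may contain enough to block release, which would mask an effect.

Prepare sister cocultures using a matched GFP-only vector, with the same timing and sparse labeling. Compare clusters beneath clearly green endings in the two conditions, on GFP-negative myotubes, treating coverslips as replicates. Compare overall activity too, since dishes can differ.

The evidence comes from a different culture system, so test your non-green endings for evoked FM dye uptake against toxin-free endings.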